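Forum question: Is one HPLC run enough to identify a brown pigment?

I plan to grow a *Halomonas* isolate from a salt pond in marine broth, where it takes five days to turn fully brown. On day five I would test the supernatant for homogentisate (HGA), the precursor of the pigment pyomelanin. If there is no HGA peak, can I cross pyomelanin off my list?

Best answer: No. In *Aeromonas media* WS shaken in LB at 30°C, HGA peaks around day one and is undetectable by day two, although browning continues until day three. Your isolate may keep a different schedule, but if it also loses HGA, day five would mislead you.

Collect supernatant every 6 to 12 hours, starting before any colour. Immediately add 100 µL of glacial acetic acid per mL and freeze it. Analyse the first coloured sample and the last. If both are blank, confirm that you can recover added HGA, then run the rest.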